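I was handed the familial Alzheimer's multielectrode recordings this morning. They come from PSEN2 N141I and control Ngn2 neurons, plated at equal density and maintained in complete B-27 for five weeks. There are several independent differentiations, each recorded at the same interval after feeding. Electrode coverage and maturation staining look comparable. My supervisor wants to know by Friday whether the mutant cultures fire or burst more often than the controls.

Does the feeding history matter here? It would if I were comparing spare respiratory capacity, because B-27's antioxidants may conceal a mutant deficit. I would then use B-27 minus antioxidants from day 5 and allow until day 20 with Ngn2 alone, or day 12 with miR-9/9* and miR-124. Reports on that effect are mixed, so I would check it with both media side by side.

But my endpoint is firing, and complete medium is suitable for measuring electrical activity. I can use these recordings as they are.

I will apply one spike threshold rule, one active-electrode criterion and one burst definition to every file. For each well, I will divide spike and burst counts by recording time and average over active electrodes, also noting how many were active. Then I will summarize by line and differentiation and compare genotypes at matched ages, without treating electrodes as independent replicates.

Friday's figure will show the differences with confidence intervals, and its legend will state the medium. No new cultures are needed.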